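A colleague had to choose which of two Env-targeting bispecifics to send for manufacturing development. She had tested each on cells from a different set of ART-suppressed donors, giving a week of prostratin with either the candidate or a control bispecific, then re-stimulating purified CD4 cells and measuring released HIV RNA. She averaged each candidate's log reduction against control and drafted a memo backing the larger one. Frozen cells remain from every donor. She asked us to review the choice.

Ranking by mean reduction is the natural first move, but it could reward the candidate that drew more favorable donors. In some people, a PKC agonist alone lowers the later RNA response, possibly leaving little for a bispecific to remove. A matched control cannot reveal this, because it also received prostratin. If half of one panel cannot show an effect, that candidate's mean log reduction roughly halves.

She should retest both candidates in the same donors, alongside replicate vehicle, prostratin-only and prostratin-plus-control cultures. For each donor, she should divide prostratin-only RNA by vehicle RNA and flag drops beyond replicate variation, fixing the rule before seeing candidate results. The control should resemble prostratin alone and sit well above the quantification limit. She can then compare 100 × (1 − candidate/control), using medians, across all donors and within each group.

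A null in a flagged donor leaves killing ability unresolved. The evidence for this masking is limited, so nobody should be excluded, but the memo should wait for the comparison.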